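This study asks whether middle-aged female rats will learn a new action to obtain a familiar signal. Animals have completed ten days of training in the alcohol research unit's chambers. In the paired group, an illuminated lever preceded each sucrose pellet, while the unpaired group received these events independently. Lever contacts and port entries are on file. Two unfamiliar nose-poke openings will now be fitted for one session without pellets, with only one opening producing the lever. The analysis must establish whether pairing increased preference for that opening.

Analyze the single session as scheduled. For each rat, calculate D = active pokes − inactive pokes, and estimate conditioned reinforcement as mean D in paired rats minus mean D in unpaired rats. We will report its confidence interval and the group-by-opening interaction. The inactive opening accounts for general activity, and the unpaired group accounts for any appeal of a moving, illuminated lever. Contacts with that lever will be described only as attraction.

We would schedule about four daily tests if the lever had signaled ethanol. In that case, an initial test can miss a preference that appears only on some later days, sometimes solely among sign-trackers, the animals that engaged the lever in training. Brief habituation does not reliably prevent that miss, and exploration of the openings has not been shown to cause it.

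Here the lever signaled sucrose, and food cues commonly yield the effect within one session with no habituation described. Because findings vary among laboratories, and only one supplies the ethanol evidence, we will check our own estimate's size and precision before drawing conclusions.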